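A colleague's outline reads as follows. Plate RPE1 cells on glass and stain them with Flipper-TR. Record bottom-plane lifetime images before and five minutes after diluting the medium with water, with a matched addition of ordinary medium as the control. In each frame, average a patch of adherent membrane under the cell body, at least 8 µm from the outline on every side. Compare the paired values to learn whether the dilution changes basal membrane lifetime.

The patch stays at least 8 µm inside the outline, on membrane lying against the glass. Bottom-plane Flipper-TR images can mislead when a measurement includes the cell border, where a 1–2 µm high-lifetime rim appears even at retracting edges and can be mistaken for protrusive tension. Whether that rim reflects upward-curving membrane or a local change in packing or tension, it lies well outside this patch. No rim correction or actin-arrest control is needed for this question. Average the raw lifetimes and run the paired comparison as planned.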